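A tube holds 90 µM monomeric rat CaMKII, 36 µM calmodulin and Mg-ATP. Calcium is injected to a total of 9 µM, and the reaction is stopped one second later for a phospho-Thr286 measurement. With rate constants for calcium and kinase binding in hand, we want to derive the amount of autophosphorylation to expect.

Sixteen sites compete for each ion, for just one second. Product accumulates as P = ∫Σkᵢ[pairᵢ]dt, where kᵢ is each kinase pair's phosphorylation rate. Fast phosphorylation requires both calmodulin lobes full, yet C-lobes fill slowly and N-lobes empty quickly.

Therefore, obtain pair concentrations by integrating mass-action equations for nine lobe occupancies, free and kinase-bound, while conserving calcium. Substituting equilibrium fully loaded calmodulin can inflate P a hundredfold or more, overwhelming the severalfold loss from excluding partly loaded partners. These factors are unvalidated, so compare both calculations with timed quenches.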